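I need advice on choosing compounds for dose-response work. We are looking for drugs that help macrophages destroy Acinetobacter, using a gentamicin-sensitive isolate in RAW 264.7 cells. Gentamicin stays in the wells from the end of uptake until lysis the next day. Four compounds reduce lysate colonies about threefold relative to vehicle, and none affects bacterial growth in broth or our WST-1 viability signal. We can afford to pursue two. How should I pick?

First find out whether any hit makes macrophages expel live bacteria. Gentamicin would kill those bacteria and your compound would get the credit. Sustained release could produce a threefold drop, and WST-1 could miss the scattered dying cells responsible.

Run vehicle and all four hits again, taking starting lysates (L0). At early, middle and late times, wash separate wells twice and add medium containing compound but no gentamicin. Check the final wash on agar. After two hours, collect and plate the entire medium (S), then plate the lysed cells (L).

Beforehand, watch your isolate in that medium under a microscope, or take timed colony counts from cell-free supernatant. A flat absorbance curve cannot exclude early division. If it multiplies, collect sooner. Twenty minutes can be enough for Acinetobacter, but verify that you recover colonies.

Tabulate L/L0, S/(S+L) and (S+L)/L0, remembering that the last omits bacteria lost before collection. Advance the two compounds with the lowest retention among those whose release stays low throughout. Whether the same behaviour holds in tissue will need separate testing.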